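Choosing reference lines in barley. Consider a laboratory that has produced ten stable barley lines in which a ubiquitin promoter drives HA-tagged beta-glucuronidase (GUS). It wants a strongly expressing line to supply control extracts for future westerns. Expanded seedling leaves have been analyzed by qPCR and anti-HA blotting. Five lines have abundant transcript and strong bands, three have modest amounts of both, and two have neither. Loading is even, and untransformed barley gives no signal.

Before ranking lines from leaves, ask whether the protein can accumulate there. Some transcription factors cannot be detected in leaves even when constitutively transcribed, apparently because the proteasome clears them. The warning sign is plentiful RNA with no protein. Such cases call for sampling the organs where the native gene is most active and for treating living cells with MG132.

Here the product is GUS, a stable reporter enzyme, and its leaf bands follow its transcript levels. Even the two empty lanes are explained by the absence of RNA. The leaf blot can therefore be read at face value, and dissecting apices or applying an inhibitor would add nothing to the decision.

The laboratory should set aside the two nonexpressing lines and choose among the five strong ones. It should compare leaves of the same age and position from several plants of each, using exposures below saturation and correcting for total protein. The best reference is a fertile line with a clean, full-length band that remains consistent among transgenic siblings and in the following generation.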